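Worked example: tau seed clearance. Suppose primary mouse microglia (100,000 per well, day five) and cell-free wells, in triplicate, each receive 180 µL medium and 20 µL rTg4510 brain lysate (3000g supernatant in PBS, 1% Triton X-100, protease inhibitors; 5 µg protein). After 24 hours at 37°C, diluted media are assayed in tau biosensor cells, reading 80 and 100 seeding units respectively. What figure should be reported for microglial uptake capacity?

The tempting calculation is (100 − 80)/100, or 20% removed, but this measures uptake only if the microglia remain alive. Could the lysate kill them? Adding 20 µL to 180 µL dilutes its Triton X-100 tenfold, to 0.1%, or roughly 1.6 mM. That is about six or seven times the critical micelle concentration, and is a concentration routinely used to permeabilise cells. Any serum in the medium would bind some detergent, but is unlikely to protect cells at this dose. The microglia should lyse within minutes to hours.

The missing 20 units could then reflect seeds sticking to debris, digestion by released proteases, or assay variation. Cell-free wells cannot correct for the first two, and diluting the medium afterwards protects only the biosensor cells. The experiment needs repeating with detergent-free brain homogenate, with viability checked at 24 hours and cell-associated tau measured.

No figure for uptake capacity should be reported, because the 20% difference cannot be attributed to living microglia.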